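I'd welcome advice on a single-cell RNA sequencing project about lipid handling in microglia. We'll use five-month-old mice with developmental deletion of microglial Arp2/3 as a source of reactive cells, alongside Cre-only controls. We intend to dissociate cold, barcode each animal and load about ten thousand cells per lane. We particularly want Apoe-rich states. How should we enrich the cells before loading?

You want an extreme cell state, but enrichment usually relies on a feature of ordinary cells. The further cells depart from normal, the less safely you can assume they retain it. In mice with tagged synuclein, for example, deposits lacking the customary phosphorylation label often lie in dying cells, for reasons unknown, so insisting on that label understates death.

For you, the risky label is CD11b. Selecting on it could strip out the Apoe-rich cells, and no later analysis would restore them.

Microglia made reactive by developmental Arp2/3 loss can remain CD45-low while dividing into CD11b-high and markedly CD11b-low populations. Why is unresolved, but the cluster with reduced Itgam, the CD11b gene, is also high in Apoe and Ms4a7 and especially low in homeostatic genes. Chasing reactive cells with a CD45-high gate would therefore be a mistake as well.

Sort all live, single CD45-positive cells, taking care to include the whole CD45-low band. Impose no requirement for CD11b, P2RY12 or TMEM119. Assign identities after sequencing from many genes together, and keep the Itgam-low cluster in your analysis.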